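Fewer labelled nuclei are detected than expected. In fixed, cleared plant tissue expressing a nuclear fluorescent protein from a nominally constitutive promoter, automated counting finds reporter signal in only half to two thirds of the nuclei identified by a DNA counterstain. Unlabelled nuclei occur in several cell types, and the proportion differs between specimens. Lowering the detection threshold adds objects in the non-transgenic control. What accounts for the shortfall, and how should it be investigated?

My best bet is that many nuclei contain reporter too dim to separate from background, although some may be truly negative. The control shows that lowering the threshold cannot resolve this.

First, segment nuclei on the counterstain and measure reporter intensity inside each, subtracting local background. Call positives above the 99th percentile of identically processed non-transgenic nuclei, then work through these causes.

1. Detection may be failing. Visible but uncounted nuclei implicate segmentation, while a positive fraction that falls with depth suggests attenuation. Clear longer, match the objective to the medium, or count only shallower planes.
2. Processing may be destroying signal. Image the same region live, fixed and cleared. If signal drops, use fresh 4% formaldehyde near neutral pH with thorough infiltration, and check the clearing solution's pH. Although 30 to 60 minutes suits easily penetrated tissue, underfixed reporter can be lost during clearing, depending on the protein. In rice leaves in ClearSee, mClover3 needs surface scraping and three hours under cycled vacuum, while mNeonGreen is better imaged live. Test other tissues separately.
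3. Expression may be patchy. Constitutive promoters, especially 35S, vary and can be silenced. Negative patches in live tissue point here, so compare independent single copy lines or try a ubiquitin promoter.
4. The total may be inflated by split nuclei or stained walls and organelles. Check a hundred objects by hand and adjust the size filters.

The live comparison is the most informative experiment. If it is impractical, immunostain sections for the reporter, since staining in dark nuclei shows that the protein is present but fluorescing poorly.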